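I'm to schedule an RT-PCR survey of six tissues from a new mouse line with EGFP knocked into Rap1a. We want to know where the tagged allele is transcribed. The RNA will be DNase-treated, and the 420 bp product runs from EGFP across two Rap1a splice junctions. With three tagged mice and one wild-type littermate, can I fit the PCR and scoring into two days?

That depends on whether band length is enough to identify the product. Whenever related molecules give the same reading, the expected one gets credit for them all. Mouse Rap1a does have such relatives: two retrocopies, spliced messages reinserted into the genome. Their RNA can give a normal-sized band even in a knockout, and sorting that out would add digests and sequencing to my week.

But a copy has to carry both primer sites to amplify. One of mine is in EGFP, which is foreign to mice, and those copies arose long before the tag went in. They can't supply this product.

So I'll score by size as usual. Twenty-four samples, each with a no-RT partner, make 48 reactions, plus a water blank. I'll amplify on the first day and run the gels on the second.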